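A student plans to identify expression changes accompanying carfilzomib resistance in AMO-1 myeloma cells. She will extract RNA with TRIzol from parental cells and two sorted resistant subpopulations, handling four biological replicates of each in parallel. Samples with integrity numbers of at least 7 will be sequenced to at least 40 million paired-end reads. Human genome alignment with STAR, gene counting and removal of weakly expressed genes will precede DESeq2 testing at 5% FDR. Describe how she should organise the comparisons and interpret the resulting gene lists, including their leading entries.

Her pipeline assumes that reads can be assigned to the right genes and that most genes provide a stable baseline between samples. Myeloma cells could strain both assumptions, because they have abnormal karyotypes and devote much of their mRNA to rearranged immunoglobulins. A shift in immunoglobulin output would change every other gene's share of the reads. However, DESeq2's median-of-ratios normalisation resists a few dominant transcripts and regional copy-number changes, and even losing half the reads to immunoglobulin would leave roughly 20 million. That should be ample.

Could the leading entries nevertheless come from library preparation or alignment? These are human cells of one genetic background, processed in parallel, so length, GC and mapping biases largely cancel for each gene. Residual effects might move marginal calls, but are very unlikely to create differences of tens or hundreds of times, supported by substantial counts across four replicates. A gene nearly silent in parental cells will have an imprecise fold change, although its induction can be unmistakable. Her filter should retain genes expressed in just one group of four.

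She should fit one model with three groups, including replicate batch if applicable, and compare each resistant subpopulation with parental cells and then with the other. She can rank genes passing 5% FDR by shrunken fold change. Concordant changes define the shared resistance signature, while subpopulation differences should come from the direct contrast, rather than from a gene appearing on only one list.

The leading entries should be read as real differences in relative transcript abundance. ABCB1 is a likely one, since its product, P-glycoprotein, exports carfilzomib. Other strong hits may be co-amplified neighbours, clonal passengers or responses to any ongoing drug exposure, so establishing which cause resistance requires knockdown or inhibition followed by a carfilzomib dose-response assay.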